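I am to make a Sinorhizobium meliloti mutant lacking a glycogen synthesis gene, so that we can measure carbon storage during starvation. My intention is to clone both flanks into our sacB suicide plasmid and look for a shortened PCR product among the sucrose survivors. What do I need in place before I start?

Above all, I need a way to see the first crossover. If I only test at the end, I could screen hundreds of survivors from cells that never integrated anything, and adding sucrose wouldn't help. Suicide donors can fail to give detectable crossovers at the T-DNA of Agrobacterium Chry5. That doesn't predict failure in my organism, but it justifies a cheap check.

I'll order junction primers, one in the vector and one in the genome beyond an arm. I'll also get a replicating plasmid with the donor's resistance. At the first stall, I'll compare both plasmids with no-DNA cells on selective plates. I should replace the marker if the blank grows, and work on delivery if the replicating plate is sparse.

Clean controls without integrants would send me to a replicating donor with resistance and GFP between the arms, plus sacB and a red marker outside them. That design can recover the Chry5 deletion, though I'd need to check its replicon and selections in my strain.

I'll start with our usual plasmid and move only verified integrants to sucrose.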